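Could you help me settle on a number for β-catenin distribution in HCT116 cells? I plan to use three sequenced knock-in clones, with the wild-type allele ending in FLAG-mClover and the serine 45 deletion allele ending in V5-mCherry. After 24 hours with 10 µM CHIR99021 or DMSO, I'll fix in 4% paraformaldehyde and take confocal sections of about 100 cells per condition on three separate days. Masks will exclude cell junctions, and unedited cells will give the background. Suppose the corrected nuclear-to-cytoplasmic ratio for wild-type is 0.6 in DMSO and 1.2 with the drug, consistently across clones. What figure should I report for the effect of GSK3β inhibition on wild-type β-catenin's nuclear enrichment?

Nuclear-to-cytoplasmic ratios work best for a soluble protein whose tag faithfully reports its location. β-catenin has a large junctional pool, but your masks exclude it. HCT116 also carries a stabilised mutant that would confound antibody staining, but your separate tags isolate the wild-type protein, which remains responsive to GSK3.

The remaining question is whether mClover changes its behaviour. A C-terminal fusion sits beside the transactivation domain and may mask the terminal PDZ-binding motif, and agreement between clones would not reveal that. However, the N-terminal degron and the armadillo repeats that bind cadherin, APC, Axin and TCF remain intact, and expression is endogenous. The tag is also present in both conditions, so it would have to alter the drug response itself substantially to change your conclusion. A modest shift in the absolute ratios is possible, but a large distortion of the fold change is unlikely.

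I would report a twofold increase in the nuclear-to-cytoplasmic ratio of mClover-tagged wild-type β-catenin, from 0.6 to 1.2, after 24 hours with 10 µM CHIR99021. That describes relative concentration, so it does not imply that the nuclear amount doubled. Call the treatment GSK3 inhibition, since CHIR99021 inhibits both α and β.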